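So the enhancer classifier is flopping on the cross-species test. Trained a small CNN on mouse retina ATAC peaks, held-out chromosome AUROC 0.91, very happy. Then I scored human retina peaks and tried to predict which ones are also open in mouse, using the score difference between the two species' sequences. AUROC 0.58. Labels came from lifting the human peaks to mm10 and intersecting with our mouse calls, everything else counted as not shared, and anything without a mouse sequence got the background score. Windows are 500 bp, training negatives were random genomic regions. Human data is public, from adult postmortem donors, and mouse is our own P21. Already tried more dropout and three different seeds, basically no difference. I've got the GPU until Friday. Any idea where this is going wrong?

My best bet is the evaluation labels, followed by the training negatives. Neither would respond to dropout or seeds.

- Your "not shared" class mixes sequence that is closed in mouse with sequence that didn't lift, and the background score makes the difference for the latter just a function of the human score. Drop those peaks and report them separately. Use reciprocal matches at minMatch 0.1, with both 500 bp windows centered on the human summit and its orthologous base.
- Random negatives let the CNN reach 0.91 largely on GC content and promoter features, which orthologs tend to share. Test it against GC-matched negatives. If performance drops sharply, retrain with negatives matched for GC and repeats, plus peaks from other tissues that are closed in retina.
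- The difference may be the wrong predictor. Two low scores and two high scores both give about zero. Since every human region is already open, try the mouse ortholog's score alone.
- Peak calls add label noise, particularly with postmortem tissue against P21 and different cell proportions. Keep strong, reproducible human peaks, call them shared if the mouse peak replicates, and call them closed only if mouse signal is near background. Public adult mouse retina ATAC can show whether age matters.

Do the checks that need no training today. On alignable distal peaks with clean labels, compare the score difference, the mouse score alone and a GC-only baseline. Use only orthologs on your held-out mouse chromosomes, since the model has seen the other shared peaks. A jump after filtering points to the labels, while a CNN that barely beats GC points to the negatives.

Then spend the GPU time on the harder negatives, including closed mouse orthologs of human peaks from the training chromosomes. If that stalls, train on both species with orthologs kept in the same fold, or regress on accessibility. Expect less than 0.91 even when it works, because separating orthologs is a much harder task.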